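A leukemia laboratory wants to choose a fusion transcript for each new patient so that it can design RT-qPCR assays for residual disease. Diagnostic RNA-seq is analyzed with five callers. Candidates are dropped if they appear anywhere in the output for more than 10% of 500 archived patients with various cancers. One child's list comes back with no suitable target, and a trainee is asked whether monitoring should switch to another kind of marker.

**1. Why might the child still have a usable fusion?**

The archive counts a patient whenever any program reports the pair. One error-prone program can therefore push a real fusion over the cutoff, erasing it even if all five detect it in this child. Looking for enrichment in leukemia is unlikely to help if the false calls span diagnoses.

**2. How should the trainee redo the selection?**

Recover the supporting callers for every pair, in both the child and the archive. Apply agreement first, trying three of five and tuning on confirmed fusions. Then divide the number of archived patients reaching that threshold in one sample by 500. Use this fraction for exclusion, keeping the cutoff well above true driver prevalence. Calculate each caller's rate too, and discount a vote when that caller alone reports the pair often. Retain known pathogenic pairs with two votes, and review those with one.

**3. What would justify trusting the new selection?**

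The revised counting needs local validation. Confirmed cases, each withheld from the archive, and diluted controls should keep their fusions. Repeat without protecting known pairs to expose losses.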